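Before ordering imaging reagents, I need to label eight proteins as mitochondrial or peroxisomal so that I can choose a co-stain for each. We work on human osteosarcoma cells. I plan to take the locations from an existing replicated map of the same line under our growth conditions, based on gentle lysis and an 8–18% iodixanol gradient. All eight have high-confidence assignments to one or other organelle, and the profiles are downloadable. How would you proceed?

Use the existing assignments. The choice of fractionation matters when you are designing a new experiment to get the widest separation between peroxisomes and mitochondria. In gently lysed osteosarcoma cells, finely stepped differential centrifugation does that better than an 8–18% gradient.

Your eight proteins, however, are already confidently classified. The gradient does distinguish these organelles, and proteins classified by both methods receive the same mitochondrial or peroxisomal assignment. Fractionating again would be unlikely to change your order.

1. Download the assignments, confidence scores, marker list and replicate profiles. Match your proteins by accession so that similar names don't get confused.
2. Record each protein's compartment and score alongside the map's own confidence threshold. You don't need to invent a stricter one.
3. Look at the marker profiles. Separation of this pair differs between labs and preparations, with pelleting followed by denser iodixanol working well in mouse liver, for example. The downloaded markers let you check this particular map without any bench work.
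4. If you draw a principal component plot, include the later components. On this gradient, the two organelles run close and separate well only there. Crowding in the first two is no reason to reject a classification made from full profiles.
5. Plot each of your proteins with its assigned markers across the replicates, normalising every profile to sum to one. Include endoplasmic reticulum, lysosomal and endosomal markers where available, and keep the plots as a record of the evidence.
6. In your methods, cite the map and say that the locations came from gradient profiles in the same line and growth conditions.

Then order a mitochondrial co-stain for the proteins assigned to mitochondria and a peroxisomal one for the rest, and go straight to imaging.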